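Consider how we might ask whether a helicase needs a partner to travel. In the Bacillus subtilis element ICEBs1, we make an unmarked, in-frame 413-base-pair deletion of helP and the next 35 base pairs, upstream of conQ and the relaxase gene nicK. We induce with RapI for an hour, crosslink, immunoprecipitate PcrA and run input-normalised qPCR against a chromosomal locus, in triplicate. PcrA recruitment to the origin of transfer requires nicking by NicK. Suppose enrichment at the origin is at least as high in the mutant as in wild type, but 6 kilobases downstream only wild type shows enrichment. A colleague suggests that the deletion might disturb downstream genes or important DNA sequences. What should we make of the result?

Your colleague's concern is best tested against what the signal requires. The assay reports PcrA crosslinked near each amplicon, and PcrA reaches the origin only after NicK has nicked it. If the deletion had silenced the downstream genes or destroyed a sequence needed for nicking, you would lose enrichment at the origin. Instead it is at least as strong as in wild type, so the mutant supplies functional NicK and a usable origin. An unmarked, in-frame deletion is unlikely to be polar anyway. A local effect on conQ from the extra 35 base pairs remains conceivable, but ConQ is the coupling protein for transfer, and its loss would not readily explain a helicase failing to move along DNA.

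I also considered whether the missing downstream signal merely reflects fewer copies of an element that cannot replicate. Input normalisation corrects for template abundance, and the strong origin signal shows that the immunoprecipitation works in the mutant. If HelP were dispensable for travel, the recruited PcrA should appear downstream as it does in wild type.

I would read the result as showing that HelP is unnecessary for recruiting PcrA but is needed for it to progress efficiently along the element, consistent with a role as a processivity factor. The data don't distinguish failure to start unwinding from stalling or falling off within the first 6 kilobases, which intermediate amplicons could help resolve. Ectopic helP complementation would be a reasonable confirmation, and I would expect it to restore the downstream signal.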